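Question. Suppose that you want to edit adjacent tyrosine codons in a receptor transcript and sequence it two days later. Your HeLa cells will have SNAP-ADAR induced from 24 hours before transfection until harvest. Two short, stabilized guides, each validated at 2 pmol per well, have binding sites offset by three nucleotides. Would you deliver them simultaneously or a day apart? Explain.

Model answer. The editor will not be missing when the guides arrive, because induction starts early and continues throughout. The real issue is that two agents must use nearly the same site.

Agents that cannot bind at once can still both succeed, provided that each lets go and its product outlasts it. Durability of the agent does not establish durable binding.

Here the product is an edited base, and the guides probably dissociate soon after making it. Assuming that one locks the other out would overestimate interference, adding a transfection and shortening the second guide's working time for no established gain.

I would therefore deliver them simultaneously, since overlap alone is no reason to separate these guides. I would reverse-transfect 50,000 cells with 2 pmol of each in 150 µL. As the supporting evidence is narrow, I would compare each site's yield with that obtained beside a distant, enzyme-recruiting guide at equal total dose, and stagger only if the overlapping pair did worse.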